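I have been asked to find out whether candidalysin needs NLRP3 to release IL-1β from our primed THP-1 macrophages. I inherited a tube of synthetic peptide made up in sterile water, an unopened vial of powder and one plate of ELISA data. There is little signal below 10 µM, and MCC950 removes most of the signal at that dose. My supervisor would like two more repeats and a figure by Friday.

That water stock worries me. Candidalysin is hydrophobic and can remain largely as microparticles, which understate its activity and can themselves activate NLRP3 when engulfed. Repeating the plate would repeat any artefact. I will dissolve the fresh powder directly in neat DMSO at 1 mM, then test around 1 µM and below, with 1% DMSO throughout. Before retrying MCC950, I will inspect the dilutions for particles at 200×. Labs report mixed results, so I must compare both stocks myself. If only the particulate one needs NLRP3, I will suspect an artefact.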